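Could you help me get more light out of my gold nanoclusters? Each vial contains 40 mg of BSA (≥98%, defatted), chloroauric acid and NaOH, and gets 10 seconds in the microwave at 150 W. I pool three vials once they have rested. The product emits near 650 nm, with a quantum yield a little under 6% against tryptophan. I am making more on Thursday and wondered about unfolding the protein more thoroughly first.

Further unfolding is unlikely to help, since alkali and heat already do that job. Your albumin lacks its bound fatty acids, which make the clusters somewhat brighter, and you can replace them even after synthesis.

On Thursday, stir 185 µL of 15 mg/mL palmitic acid in ethanol into the fresh pool. That supplies six equivalents for your 120 mg of BSA. Expect approximately a quarter more yield, but verify it for your lot with a parallel pool given ethanol alone. Larger doses have no established benefit.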